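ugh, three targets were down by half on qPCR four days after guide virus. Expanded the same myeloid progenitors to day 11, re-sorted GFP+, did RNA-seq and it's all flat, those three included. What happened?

Most likely the day 4 response was real and faded as your knockouts got outgrown or adapted, which can happen within a week. If losing the gene slows growth or triggers differentiation, unedited and in-frame cells can take over by day 11. Re-sorting won't help, because GFP only marks the virus.

Not every knockout response fades, so run the same qPCR on the day 11 RNA first. If the targets are still down, check sequencing labels and analysis. If they're flat, compare cut-site amplicons from both days, or inspect the RNA-seq reads there if you have no pellets. Falling frameshifts mean selection. Persistent frameshifts with absent protein point to compensation, so look at paralogues.

Next time, transduce more cells, sort once at day 4 straight into lysis buffer, and save some for genotyping. About 10,000 cells is plenty for a low-input prep. Any good day 4 RNA left? You could sequence that now.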